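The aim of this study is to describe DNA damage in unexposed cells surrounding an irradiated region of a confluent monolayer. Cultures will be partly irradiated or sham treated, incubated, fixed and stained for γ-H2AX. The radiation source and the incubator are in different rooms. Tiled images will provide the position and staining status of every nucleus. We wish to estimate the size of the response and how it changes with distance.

Most investigators would carry all dishes to the incubator and trust sham subtraction to cancel the journey. However, movement can reduce bystander damage millimetres from the field, and shams have no radiation-induced response to lose. Cells appear to rebuild the signal as it travels, so stirring probably weakens it by diluting local messengers more than it aids delivery. Our primary estimate will therefore come from undisturbed cultures.

1. Dishes will stay warm and motionless at the source from exposure to fixation. Drugs will go in beforehand, and the medium will not be replaced.
2. A second arm will be carried to the incubator and fixed after the same interval. Both arms will have their own shams. Transported results lacking a stationary counterpart will be described as probable underestimates.
3. Radiosensitive film beneath each dish will define the border at two thirds of maximum intensity. We will verify that a dose at the film's detection limit elicits no response.
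4. Each distance bin will be scored as 100 × positive nuclei / total nuclei, less the corresponding sham percentage. High-magnification foci measurements will validate the low-magnification scores.
5. Handling bias will equal stationary excess minus carried excess over a prespecified band of 1.5–3 mm. We will present absolute values as well as profiles normalised to the border.
6. Dose and time series will extend through at least five hours, since the response may peak late and need not rise with dose.
7. Hemichannel or purinergic blockers will probe the relay. Because these also act on irradiated cells, impermeant calcium, IP3 or reactive oxygen inhibitors will be electroporated locally outside the field, alongside vehicle controls.

The evidence suggests a direction of bias but is too narrow to supply a correction factor, and dilution remains unproven. We will not assume that the effect extends to sparse cultures, other cell types, later times or medium transfer.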